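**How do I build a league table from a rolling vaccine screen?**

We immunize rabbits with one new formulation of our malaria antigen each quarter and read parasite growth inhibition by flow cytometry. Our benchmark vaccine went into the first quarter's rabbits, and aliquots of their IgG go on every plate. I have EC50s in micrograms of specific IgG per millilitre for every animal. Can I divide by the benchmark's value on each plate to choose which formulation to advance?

**Best answer**

Put newly immunized benchmark rabbits in every round, and treat your existing ranking as exploratory. Dividing by frozen IgG can correct for cytometer or culture changes, but each formulation is still tied to its own quarter's animals. Separate cohorts can differ by a factor of two or three in specific IgG potency with no change of vaccine, which could reorder your table.

For the shortlist, randomize a single batch among the candidates, the benchmark on its original regimen, and negative controls. House and dose them over the same period, and bleed equally long after the final dose. Quantify specific IgG together and distribute groups evenly across plates. Average log EC50 within each group, subtract the concurrent benchmark's mean, and back-transform the difference and its confidence limits.

How often cohorts shift is poorly documented, so use your individual frozen samples to look. Changes from their first readings suggest measurement drift or degradation. Stable readings that differ from the new benchmark rabbits suggest cohort or lot effects. Keep them out of the ranking itself.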